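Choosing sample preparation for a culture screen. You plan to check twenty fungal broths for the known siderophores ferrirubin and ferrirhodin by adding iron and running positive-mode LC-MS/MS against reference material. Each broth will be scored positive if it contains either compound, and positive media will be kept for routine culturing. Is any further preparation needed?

No further preparation is needed. Removing iron matters when you must tell trans ferrirubin from cis ferrirhodin with too little material for NMR. The free ligands fragment differently, with the trans form favoring hydroxyornithine loss, and their iron complexes do not appear to share that contrast. Here, either isomer earns the same score, so distinguishing them would change nothing. LC-MS/MS of the iron complex is sufficient for detecting a known siderophore. Add the iron, compare retention time, precursor mass and fragments with your references, and score the broths as planned.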